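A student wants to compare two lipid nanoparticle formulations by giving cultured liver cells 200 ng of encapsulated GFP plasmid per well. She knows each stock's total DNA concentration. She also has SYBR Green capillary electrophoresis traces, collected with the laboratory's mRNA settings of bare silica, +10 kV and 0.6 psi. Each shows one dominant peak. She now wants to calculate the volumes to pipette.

**1. Can these traces establish her doses?**

No. Those conditions resolve free mRNA, but free plasmid co-migrates with stained particles. Assuming complete encapsulation could underdose the wells unequally.

**2. What should she change?**

She should suppress electroosmotic flow with a neutral coating and start at −10 kV with 0.6 psi forward pressure. Free DNA then emerges well ahead. Because evidence is sparse, she should verify this by spiking.

**3. How does she obtain the volumes?**

She measures free DNA against matrix-matched standards, then calculates volume = 200 ng / (total concentration − free concentration).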